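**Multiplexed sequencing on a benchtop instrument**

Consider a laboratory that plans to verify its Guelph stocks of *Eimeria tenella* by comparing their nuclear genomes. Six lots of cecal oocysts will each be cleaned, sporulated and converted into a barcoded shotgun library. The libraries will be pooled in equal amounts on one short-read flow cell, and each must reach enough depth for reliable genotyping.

Equal pooling balances total reads among libraries, but useful depth depends on the parasite content of each. Recently harvested cecal oocysts can furnish ample library DNA of which very little maps to *Eimeria*. A lot extracted immediately after sporulation may reach only about 10% of its five-week nuclear depth, a shortfall that a shared flow cell has little room to absorb.

Each lot should therefore spend about five weeks in 2% w/v potassium dichromate at 21 °C under agitation. It is then washed free of dichromate, mechanically broken and extracted. A hold of about 16 days offers approximately two-thirds of the depth. Capacity should be allotted liberally, since most reads may still be unusable and lots may not improve equally.

The improvement after sporulation has two plausible sources: deterioration of contaminating DNA and readier breakage of aged oocysts. Whether more rigorous purification or disruption can stand in for storage remains an open question. A lot that single-copy nuclear qPCR or pilot sequencing shows to be mostly parasite can proceed early. All others should complete the hold before joining the pool.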